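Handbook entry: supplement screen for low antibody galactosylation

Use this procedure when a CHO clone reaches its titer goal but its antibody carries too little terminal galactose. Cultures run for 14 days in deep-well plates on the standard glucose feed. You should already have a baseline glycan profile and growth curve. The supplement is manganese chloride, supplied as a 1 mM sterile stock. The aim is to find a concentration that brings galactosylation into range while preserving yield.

Give this supplement as an ordinary bolus and leave the glucose feed unchanged.

Bolus dosing can mislead with sugar precursors such as galactose or fucose. They may appear inactive over full glucose yet work when they replace a substantial fraction of it, so their nulls deserve a retest by replacement. Evidence for that is mixed across labs and does not distinguish ratio from dose and timing, so anyone screening sugars should check against matched additions over full glucose. Manganese, however, is a galactosyltransferase cofactor that acts at trace concentrations. It forms no part of the sugar supply, so that concern does not apply.

1. Set up replicate wells at several added concentrations, such as 0, 1, 2, 4, 8 and 16 µM. A range is needed because media already contain differing amounts of manganese.
2. Calculate each addition as the desired concentration times the culture volume, divided by the stock concentration. Use intermediate dilutions where necessary, since very small volumes are hard to pipette accurately.
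3. Add the bolus at the first feed, so it is present while most of the antibody is made. Equalize volumes with sterile water to keep dilution the same in all wells.
4. Feed the full glucose amount on the normal schedule. Cutting it would introduce an unnecessary second variable.
5. Track viability, residual glucose and osmolality, because excess metal or a feeding fault can affect both growth and glycans.
6. Measure titer and released glycans at harvest. Compare them with controls on the same plate to limit the influence of run-to-run variation.
7. Select the lowest concentration that reaches the target at acceptable titer. If the response is flat, report no effect over that range in this medium. No replacement retest is needed.
8. Confirm a hit with the production clone in pH-controlled bioreactors, because plate responses may change with scale.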